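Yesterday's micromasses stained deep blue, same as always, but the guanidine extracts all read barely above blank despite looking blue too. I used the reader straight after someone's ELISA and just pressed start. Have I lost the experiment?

Almost certainly not. The reader was probably still at the ELISA's 450 nm, where Alcian blue barely absorbs. The dye is stable, so keep the extracts sealed until you can reread them.

1. Start a new absorbance protocol at 600 to 630 nm. Turn reference subtraction off, since an ELISA's 570 or 620 nm reference would subtract your signal.
2. Check the well selection and blanks, as the ELISA layout may have treated your samples as blanks.
3. Pop any bubbles and read against plain guanidine. If crystals have formed, warm gently and mix first.

If visibly blue wells still read near zero, transfer equal volumes to a fresh clear plate and try another reader. Save the working settings under your own name for next time.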